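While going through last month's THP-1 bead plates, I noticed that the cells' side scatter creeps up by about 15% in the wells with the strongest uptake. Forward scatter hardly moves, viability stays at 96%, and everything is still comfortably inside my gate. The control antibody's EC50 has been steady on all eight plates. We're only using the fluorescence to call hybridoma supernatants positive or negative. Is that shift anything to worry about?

No, that's what you'd expect. Beads scatter light strongly, so cells that have taken up a lot of them look more granular and their side scatter rises. They add very little to the cell's size, which is why forward scatter barely moves.

With 96% viability, the cells inside your gate and a steady control EC50 across eight plates, your positive and negative calls stand. Keep the same gate, with its headroom on side scatter so that your strongest hits stay in it, and carry on screening.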